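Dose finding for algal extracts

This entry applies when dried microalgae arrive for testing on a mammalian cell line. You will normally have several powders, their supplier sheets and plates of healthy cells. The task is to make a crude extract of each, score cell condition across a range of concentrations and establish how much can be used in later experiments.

Homogenising powder directly is customary, but it carries dried-on residues into the extract and can greatly exaggerate toxicity. Salts are suspected, though unproven.

1. Suspend every powder gently in isotonic medium at 10% w/v, to keep cells intact.
2. Pellet gently, save the liquid and repeat, because dissolved residues cannot be spun out after disruption.
3. Restore the volume and homogenise at 4°C to limit heating.
4. Titrate washed extract, unwashed extract and washes, because the benefit varies widely.
5. Compare protein and pigment between fractions to exclude depletion, then dose below the washed limit.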